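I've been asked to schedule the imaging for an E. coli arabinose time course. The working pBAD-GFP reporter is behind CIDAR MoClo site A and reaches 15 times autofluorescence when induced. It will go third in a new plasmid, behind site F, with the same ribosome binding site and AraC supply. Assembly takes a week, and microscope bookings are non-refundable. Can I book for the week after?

That date assumes that a compact part performs the same whatever it is joined to. But an enzyme can touch more DNA than we include in the part's name, and whatever we put in that extra stretch may alter its activity.

For me, that stretch holds the assembly scar. Polymerase contacts upstream of the promoter probably explain why pBAD varies about twelvefold among junctions, and I know that F is its worst. I don't have the exact drop for our construct, but twelvefold would leave 1 + 14/12, or about 2.2 times autofluorescence, at full induction. The early time points would disappear into background, and I could read that as a delayed response.

So I won't book yet, because changing four bases can cost more than tenfold. I'll ask whether the reporter can stay behind A. If it can't, I'll measure it behind F and allow time for a screen. Ordering one supposedly neutral spacer is no safe shortcut, as those give variable expression. I'll put 36 random bases between F and pBAD and compare about two 96-well plates of clones with the A reporter, both induced and uninduced, with AraC present. Matches get retested and sequenced. I'll reserve the microscope once the final plasmid reproduces both levels.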